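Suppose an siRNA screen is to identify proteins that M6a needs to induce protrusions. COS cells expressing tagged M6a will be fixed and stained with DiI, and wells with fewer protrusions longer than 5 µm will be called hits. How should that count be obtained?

Measured length equals living length, minus length lost during fixation, minus surviving length left untraced. Either loss can push a protrusion below 5 µm.

DiI labels M6a tubules only partly, risking the second loss even with uniform staining. Therefore, trace the tag, against an equivalently tagged, non-tubulating membrane control matched for expression and surface delivery.

The first loss affects every fixed channel, so detecting it requires imaging the same cells before and after fixation. Screen live if either group's counts or lengths fall beyond tracing error and normal fluctuation. Otherwise, call hits from fixed tag images.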